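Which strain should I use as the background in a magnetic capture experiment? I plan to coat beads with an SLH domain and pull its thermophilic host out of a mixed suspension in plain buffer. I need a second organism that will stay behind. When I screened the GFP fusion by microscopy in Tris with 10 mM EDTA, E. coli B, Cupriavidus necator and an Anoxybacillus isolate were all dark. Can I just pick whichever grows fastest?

A cell comes out dark when no probe stays attached through the washes. That can happen because it never had a ligand, or because the buffer removed the ligand or prevented binding. EDTA sheds lipopolysaccharide and disrupts S-layers, whereas your beads will meet cells with those layers in place. Any of your candidates might then be captured. Even E. coli can be labeled by an SLH domain, despite lacking the classical ligand.

Before choosing, rescreen them as follows.

1. Grow all three and the host to exponential phase, wash them, and divide each in two. The portion that never sees EDTA matters most.
2. Start with about 0.16 µM fusion in 50 mM Tris-HCl, pH 7.4. Add 10 mM EDTA to one portion, incubate both for one hour at 37°C, and wash twice.
3. Run GFP alone and a binding-site mutant in parallel. Try changing the conserved motif arginine to alanine, and confirm that host labeling disappears, since nearby substitutions may leave it intact.
4. Find whole cells by phase contrast and score only those, because debris can bind probe.
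5. Reject any candidate that labels specifically without EDTA, even if it is dark with it. Signal in both portions fits an anchored ligand, though not necessarily the same one. Extra signal with EDTA suggests masked or occupied sites.
6. Choose the fastest grower among the strains that are dark both ways, and confirm that the untreated host is bright.

If you want to know why a signal vanishes, pretreat with EDTA, wash, restore divalent cations and then stain. Recovery points toward a cation requirement, while continued darkness points toward ligand loss.

The evidence here is qualitative and narrow, and the outer ligands have not been directly identified. Test the exact strain you will put in the mixture.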